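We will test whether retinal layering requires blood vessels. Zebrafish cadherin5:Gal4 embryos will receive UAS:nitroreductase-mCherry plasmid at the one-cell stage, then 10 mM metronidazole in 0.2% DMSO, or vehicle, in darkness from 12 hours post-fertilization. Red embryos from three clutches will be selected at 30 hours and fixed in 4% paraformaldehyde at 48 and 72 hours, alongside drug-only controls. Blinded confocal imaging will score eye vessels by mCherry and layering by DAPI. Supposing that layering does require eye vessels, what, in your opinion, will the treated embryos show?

Nitroreductase ablation of a whole tissue normally uses stable transgenic lines, in which essentially every target cell inherits the enzyme. The method relies on that coverage because activated metronidazole kills the expressing cell and largely spares its neighbours. Reading lost fluorescence as lost tissue relies on the same property.

These embryos lack that coverage. Although the Gal4 driver may be present throughout the endothelium, plasmid injected at the one-cell stage is inherited mosaically, so only some endothelial cells will receive the UAS construct. Selecting red embryos at 30 hours confirms some expression without establishing that it is complete. After 18 hours of drug, it may even favour embryos in which killing has been inefficient.

To remove the eye vessels, nearly all their precursors would have to express the enzyme. Plasmid injection typically labels a variable fraction, often a minority, and the remaining cells can proliferate, migrate and build vessels. The readout conceals this failure because the cells that escape killing also lack mCherry. An eye could lose every red cell and still contain working vessels, and neither vehicle nor drug-only controls would reveal them.

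The treated embryos will therefore most likely show reduced, fragmented or absent mCherry signal with largely normal retinal layering by 72 hours, even though layering requires vessels. Occasional embryos with extensive expression may show defects, while the 48-hour samples will be less informative because layers are still emerging. The result would invite the false conclusion that vessels are dispensable. The experiment should use a stable UAS:nitroreductase-mCherry line crossed to the driver, screened for uniform endothelial expression, with vessel loss confirmed by an independent marker such as kdrl:EGFP before layering is interpreted.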